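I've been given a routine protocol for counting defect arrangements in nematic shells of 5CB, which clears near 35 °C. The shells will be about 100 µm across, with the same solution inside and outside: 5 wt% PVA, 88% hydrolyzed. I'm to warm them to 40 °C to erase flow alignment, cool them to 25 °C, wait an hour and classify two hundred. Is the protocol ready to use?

Osmotic changes in thickness would be the standard objection, but identical solutions on both sides take care of that. What catches my attention is the erasing step, which asks a surface film to stay effective while the liquid it covers disorders and orders again. Such a film may interact differently with each phase, and could be disrupted as one replaces the other.

The film here is partially hydrolyzed PVA, and the moment to watch is the reappearance of the nematic. If shells break then, I'll be short of specimens. Worse, if thinner ones break preferentially, I'll report the survivors' defect frequencies as though they described the whole batch.

My grounds come from short-pitch cholesteric shells. With 5 wt% of 80–89% hydrolyzed PVA, those can withstand heating but burst within seconds of cooling out of the isotropic phase, while 98–99+% grades keep them intact. Acetate groups being absorbed and then expelled might explain it, but that is untested. For 5CB this is only a suspicion, and the loss could be milder or absent.

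I'll settle it before making the full batch. I'll prepare two small samples, one as written and one with 5 wt% of 99+% PVA in both phases, dissolved at 90–95 °C. I'll count each, approach clearing at 0.3 K/min, start filming before cooling, and count again at 25 °C. I'll also compare textures, because high hydrolysis largely or entirely removes the anchoring change near clearing in cholesteric shells, and anchoring governs defects. If both samples survive, the protocol stands. If only the 88% sample suffers, I'll adopt the higher grade before trying any change in cooling rate.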